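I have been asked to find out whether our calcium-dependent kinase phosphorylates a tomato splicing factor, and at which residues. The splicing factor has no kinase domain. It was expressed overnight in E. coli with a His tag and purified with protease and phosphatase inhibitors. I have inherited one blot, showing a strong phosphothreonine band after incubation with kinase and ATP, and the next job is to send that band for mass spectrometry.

I can't credit that band to our kinase yet. E. coli has kinases too, and the substrate may have arrived phosphorylated on serine, threonine or tyrosine. How often this happens is unclear, so I'll blot the untreated stock first. If it is blank, ordinary controls will do.

If it reacts, I need a baseline from this same batch. Phosphatase is no substitute, because real phosphate can survive it. I'll run the complete reaction beside reactions without kinase, without ATP, without substrate and with inactive kinase. From unsaturated exposures, I'll calculate:

Increase = (phospho-signal / substrate amount) in the complete reaction − (phospho-signal / substrate amount) without kinase.

That increase must repeat and require both ATP and active kinase. Gamma-labelled radioactive ATP would be better still, since it shows only new phosphate.

The facility will get treated and untreated samples together, to search for phosphate on all three residues. I'll credit only sites that appear or increase, then check that mutating them reduces new incorporation. Regions without peptide coverage stay unknown.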